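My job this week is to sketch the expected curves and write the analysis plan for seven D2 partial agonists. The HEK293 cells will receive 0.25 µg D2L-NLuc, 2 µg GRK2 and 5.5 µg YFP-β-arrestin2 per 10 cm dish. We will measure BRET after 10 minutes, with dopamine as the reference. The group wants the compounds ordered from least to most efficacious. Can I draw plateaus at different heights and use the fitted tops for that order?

I should ask whether this readout leaves room between weak and strong agonists. The troublesome case is Gβγ release from GαoA with overexpressed D2L, where even a very weak ligand can rise as high as dopamine. Not every lab sees that to the same degree, so I would check with aripiprazole if that were our sensor.

Our donor is on the receptor, though, and our acceptor is on β-arrestin2. We are measuring arrestin recruitment with added GRK2, and there the maxima fan out from around a tenth of dopamine's all the way to full. Intermediate plateaus are the right thing to sketch.

The rest is routine. I'll subtract vehicle, fit each curve with a free top, and express that top as a percentage of dopamine's on the same plate. Each dilution series must go high enough to flatten. The GRK2 stays in, as the signal can shrink about threefold without it. I will draw staggered plateaus and order the seven compounds by their fitted arrestin maxima.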